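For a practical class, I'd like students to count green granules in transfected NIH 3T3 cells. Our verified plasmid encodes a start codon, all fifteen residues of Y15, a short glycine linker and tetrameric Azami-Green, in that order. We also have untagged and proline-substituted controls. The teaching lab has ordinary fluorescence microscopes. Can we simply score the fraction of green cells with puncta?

Yes, you can. Y15 can assemble weakly when it is the last thing in the protein, which calls for moving it forward or adding HA after it. Yours is already at the N-terminus, so it needs neither change. Counting can also miss clusters of a monomeric cargo, which may show up by anisotropy while looking diffuse, but your tetramer should give strong puncta. Use the plasmid as it stands, and have students score it and both controls with identical exposure settings, comparing cells of similar brightness.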